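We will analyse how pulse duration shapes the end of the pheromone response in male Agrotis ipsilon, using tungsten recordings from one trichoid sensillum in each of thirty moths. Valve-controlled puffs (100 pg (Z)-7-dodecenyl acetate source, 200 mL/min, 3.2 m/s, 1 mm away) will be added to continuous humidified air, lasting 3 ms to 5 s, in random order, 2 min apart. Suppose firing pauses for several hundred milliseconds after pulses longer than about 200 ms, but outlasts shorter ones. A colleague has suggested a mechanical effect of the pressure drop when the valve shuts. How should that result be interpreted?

The colleague's suggestion has a physical basis, since a 3.2 m/s jet at 1 mm could move the sensillum or electrode when it stops. To explain the result, however, that disturbance would have to silence the neuron for hundreds of milliseconds after long pulses while allowing continued firing after short ones. The valve closes in the same way each time, and the pressure transient should last roughly milliseconds to tens of milliseconds. Flow should be fully established well before 200 ms, so a 100 ms pulse and a 1 s pulse end with essentially the same mechanical event. Pheromone-sensitive trichoid neurons are also not specialised mechanoreceptors, and electrode movement would more likely appear as a baseline jump or altered spike size. A mechanical explanation is therefore unlikely.

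A second concern is that pheromone lingering on the tubing could prolong firing after brief puffs. The continuous airflow clears airborne odour quickly, though, and surface carryover should increase with pulse length. It would thus prolong the long responses most, which is opposite to the observed pattern. Delivery may blur the shortest pulses, so 3 ms should be treated as a valve command rather than a measured exposure.

Adaptation accounts for both observations. After a brief pulse, transduction takes time to decay and little adaptation has accumulated, so firing continues. During a longer pulse, slow adaptation builds up, and when excitation falls it holds the neuron below threshold until it recovers.

The result should be read as a real, duration-dependent property of the receptor neuron's response: offset is marked sharply for pulses longer than about 200 ms, while shorter pulses are represented as longer than they were. Response end relative to valve closure, and pause length, should be plotted against duration. Solvent-only puffs of matching durations would document the absence of a mechanical response, although the recordings alone will not identify the adaptation mechanism.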